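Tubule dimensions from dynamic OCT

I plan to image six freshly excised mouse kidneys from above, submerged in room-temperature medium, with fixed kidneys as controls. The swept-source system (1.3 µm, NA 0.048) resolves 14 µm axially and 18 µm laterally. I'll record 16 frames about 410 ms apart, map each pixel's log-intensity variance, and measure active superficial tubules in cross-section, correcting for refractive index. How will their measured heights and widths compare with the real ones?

Let's start with sizes. A mouse tubule is roughly 40 to 50 µm across, against a resolution of 14 µm axially and 18 µm laterally. Ordinary blur would add a few micrometres each way. Taking the logarithm makes weak fluctuating edges count more, so we might gain up to about a resolution element.

Now we compare rates. Our frames span about six seconds, and an optical path change of a few hundred nanometres substantially alters speckle. Intracellular motion of tens of nanometres per second is therefore enough. Once speckle fully decorrelates, its log variance saturates near 31 dB², regardless of brightness.

Next we follow the light to something beneath the tubule. It crosses moving cytoplasm twice, about 100 µm in total, which is comparable to a scattering length in tissue. A substantial fraction is therefore scattered forward with a fluctuating phase, and some arrives late and is assigned to greater depths. Even static tissue below will flicker, and dimming won't suppress its log variance until we approach the noise floor. We get a tail under each active tubule, plausibly tens of micrometres or more, with little sideways spread. Index correction only rescales that tail, and fixed kidneys lack the motion that creates it.

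So we should expect heights to be substantially overestimated and widths to be about right or modestly enlarged. Round tubules will look vertically stretched. We should estimate diameter from the en face width, perpendicular to the tubule's axis, and treat the lower boundary as unreliable.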